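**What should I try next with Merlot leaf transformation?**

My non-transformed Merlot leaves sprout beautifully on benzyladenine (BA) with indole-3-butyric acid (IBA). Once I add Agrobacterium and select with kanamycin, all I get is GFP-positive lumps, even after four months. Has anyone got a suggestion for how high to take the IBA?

Try indole-3-acetic acid (IAA) in its place, and compare doses directly on inoculated leaves under kanamycin. Those cells may need a different auxin from non-transformed tissue, so more IBA may get you nowhere.

Combine 2.5 mg/L BA with 0.3, 0.4 or 0.5 mg/L IAA, using roughly 150 explants each, alongside a small IBA control. Stick with each combination from preculture right through shoot formation, then count independent fluorescent shoots per inoculated explant. I would favor 0.4, but the evidence is slim and from one cultivar, so test all three.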